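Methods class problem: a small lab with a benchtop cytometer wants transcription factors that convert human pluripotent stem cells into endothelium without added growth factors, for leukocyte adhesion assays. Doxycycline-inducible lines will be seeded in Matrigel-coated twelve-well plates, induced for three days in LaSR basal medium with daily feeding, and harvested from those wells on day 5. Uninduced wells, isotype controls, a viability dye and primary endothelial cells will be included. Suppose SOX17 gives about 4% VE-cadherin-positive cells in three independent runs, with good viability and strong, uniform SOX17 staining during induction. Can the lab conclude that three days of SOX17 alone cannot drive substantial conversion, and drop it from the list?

Start with whether the 4% is a trustworthy measurement. Strong, uniform SOX17 staining rules out failed induction, good viability argues against toxicity, and three independent runs make bad luck unlikely. Harvesting enzymes can strip VE-cadherin, but your primary endothelial cells would reveal that if detached the same way. Added growth factors might improve the yield, but the lab specifically wants to do without them, so that is no reason to keep SOX17.

The harder question is whether the number reflects the limits of SOX17 or of the culture. In every run, the cells stay in their original wells from seeding to day 5. Pluripotent cells divide roughly daily, so at ordinary seeding densities those wells are likely to become crowded, tightly joined epithelial sheets. Becoming endothelium requires cells to dismantle those contacts and spread, and density, matrix attachment and local signals all influence differentiation. SOX17 could therefore produce many progenitors that fail to become VE-cadherin-positive where they sit.

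None of your controls tests that possibility. Uninduced wells establish background, primary cells have already differentiated, and repeat runs reproduce the same constraint. Dissociating and replating is a routine step in endothelial differentiation, needs no growth factors, and would be required anyway to prepare monolayers for adhesion assays. That it would rescue SOX17 here is a conjecture, but the claim that SOX17 cannot work depends on such an ordinary handling step making little difference.

Dropping it now therefore carries a real risk of a false negative. Repeat the three-day induction, replate half the wells at lower density on fresh Matrigel in the same basal medium on day 3, and compare them with undisturbed wells on day 5. If both remain near 4%, dropping SOX17 is reasonable. Until then, you can conclude only that it converts poorly when the cells are left in place.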